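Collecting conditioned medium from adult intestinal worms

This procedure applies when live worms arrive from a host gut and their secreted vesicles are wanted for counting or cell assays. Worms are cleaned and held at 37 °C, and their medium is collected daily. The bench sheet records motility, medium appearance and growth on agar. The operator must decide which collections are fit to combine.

Customary practice trusts penicillin, streptomycin, amphotericin B and blank plates, but mycoplasma can escape all four and contaminate purified vesicles.

1. Supplement those drugs with 10 µg/mL ciprofloxacin in every wash, because rinsing can leave mycoplasma behind.
2. Maintain 5 µg/mL throughout culture, renewed daily, to suppress survivors.
3. Run mycoplasma PCR on each collection, because agar and endotoxin tests miss it.
4. Combine only collections passing PCR and plating, since one positive contaminates the pool.

Evidence is limited, so check unfamiliar worms with and without ciprofloxacin for contamination, motility and vesicle activity.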